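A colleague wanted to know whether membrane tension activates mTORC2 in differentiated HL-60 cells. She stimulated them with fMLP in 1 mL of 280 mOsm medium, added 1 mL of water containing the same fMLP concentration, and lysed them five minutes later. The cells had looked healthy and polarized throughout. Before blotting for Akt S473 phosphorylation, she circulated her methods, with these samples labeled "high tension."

That label is unsupported. Continued polarity suggests the cells buffered 140 mOsm, where tether force can remain at baseline, so a flat blot would settle nothing. Tension should rise and polarity fail at 70 mOsm, requiring 3 mL of water. Since the evidence is sparse and varies by lab, she should test doses spanning that range at constant fMLP. She should measure AFM tether force in the same cells beforehand and five minutes afterward, then collect fresh lysates at the least severe dose that consistently increases it.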